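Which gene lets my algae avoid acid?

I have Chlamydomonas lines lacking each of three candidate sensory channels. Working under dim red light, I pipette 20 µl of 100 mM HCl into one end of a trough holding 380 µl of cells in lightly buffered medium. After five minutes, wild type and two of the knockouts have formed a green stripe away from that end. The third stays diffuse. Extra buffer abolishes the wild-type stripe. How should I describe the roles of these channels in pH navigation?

You can say that the third channel is needed for stripe formation after bulk acid addition. Navigation remains an open question for all three.

Stock concentration × added volume / total volume puts your trough at 5 mM acid. The diffuse line could steer normally but respond differently to minutes spent at low pH. Extra buffer removes both the gradient and the overall pH drop, so it cannot tell you which mattered.

Start by titrating fresh and spent medium to see what that dose does. Then make the change that matters most, which is to measure immediate escape while the surrounding pH stays put.

Load a microinjection needle with 25–100 mM HCl and run it steadily at around 0.4 picoliters per minute into 270 µl. Reduce the pressure if flow displaces cells. Keeping your red light, film at 30 frames per second, beginning five seconds before insertion and continuing 10–30 seconds afterward. Wild type should leave the tip region, whereas a swimming but nonchemotactic line, if you have one, should not.

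Remove the image background and project the movie in 0.2-second blocks. Count the streaks as swimmers and express them as 100 × count / average count before insertion. Take three or more movies per line and use repeated-measures ANOVA to test for a line-by-time interaction.

Make double knockouts too. Your two apparently normal lines could lack channels that substitute for one another, while a line that escapes unusually quickly may lack a modulator.

Next, combine the acid with a known attractant that your medium lacks. Cells blind only to acid should reach the tip, and sensing cells should stop outside a clear zone. Dilute the acid to compare thresholds at one radius, say 60 µm, remembering that needle concentrations exaggerate exposure. Try other acids and concentrated buffers on either side of your medium's pH, as seeking base may involve different genes.

These settings come from bacteria, and the evidence that endpoint assays mislead comes from one species. Calibrate timing and cell density on wild-type algae. Even lost escape would not prove that a channel detects protons directly.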